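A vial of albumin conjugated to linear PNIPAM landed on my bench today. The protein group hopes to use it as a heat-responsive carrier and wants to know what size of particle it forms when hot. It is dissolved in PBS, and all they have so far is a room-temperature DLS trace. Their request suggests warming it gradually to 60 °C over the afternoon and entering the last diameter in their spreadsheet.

That last diameter would pass for a property of the conjugate when it largely reflects the afternoon's heating. Uncrosslinked PNIPAM forms larger particles when it crosses its transition slowly, and even in water a long hold does not undo that. In PBS, aggregation can then continue for hours, potentially reaching micrometre sizes.

I will therefore prepare a water control at matching concentration. Each sample gets five readings at 25 °C, an uninterrupted jump to 60 °C at 10 °C/min or more, and five readings after about 30 seconds. If the PBS values creep upwards, I must not wait for a plateau, because I may be watching aggregation.

I will aim for three to five cycles, checking recovery at 25 °C each time. Precipitates in salt may need prolonged cold storage to redissolve. A fresh aliquot, stepped by single degrees from 30 to 36 °C and then to 38, 40 and 60 °C, will locate the transition.

Beside each diameter, the spreadsheet needs the achieved heating rate, weighting, medium and time since heating.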